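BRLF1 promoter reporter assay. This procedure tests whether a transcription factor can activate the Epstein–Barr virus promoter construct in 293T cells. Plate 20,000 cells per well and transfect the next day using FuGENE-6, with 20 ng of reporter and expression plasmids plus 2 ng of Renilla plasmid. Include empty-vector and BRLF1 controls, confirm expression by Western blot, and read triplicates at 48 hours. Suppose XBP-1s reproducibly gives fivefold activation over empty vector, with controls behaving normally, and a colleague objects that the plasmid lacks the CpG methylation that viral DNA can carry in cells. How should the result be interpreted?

If this result turned out to mislead me despite normal controls, where would the error be? My colleague's candidate is real: plasmid grown in ordinary E. coli lacks CpG methylation, and none of my controls would reveal what methylation does. It can repress a promoter or alter factor binding, and at this promoter it actually favours activation by BZLF1. So the response of a methylated viral genome could differ considerably. But the assay asks whether XBP-1s can activate this construct, and the reporter is equally unmethylated in the XBP-1s and empty-vector wells. Methylation cannot have created the difference between them. It would only make me wrong if I extended the claim to latent virus.

The other step I'd trace back to is normalisation, because XBP-1s could alter Renilla expression. To manufacture a fivefold ratio, though, it would have to cut Renilla by about 80% with firefly unchanged. That would be obvious in the raw counts and is hard to square with normally behaving controls, so I think it unlikely.

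I would therefore take the result as it stands: XBP-1s activates the BRLF1 promoter construct about fivefold in 293T cells. The objection limits how far I can generalise without undermining that finding. The assay doesn't establish direct binding or reactivation of latent EBV. If I wanted to pursue my colleague's question, I'd compare methylated and mock-methylated promoter in a CpG-free backbone, or measure endogenous BRLF1 in infected cells, but neither is needed for the stated conclusion.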